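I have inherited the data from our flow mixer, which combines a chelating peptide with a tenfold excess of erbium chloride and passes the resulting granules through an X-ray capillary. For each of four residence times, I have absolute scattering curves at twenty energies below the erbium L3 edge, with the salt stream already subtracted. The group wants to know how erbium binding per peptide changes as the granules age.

Flow changes nothing about the bookkeeping. Salt accumulated inside granules survives subtraction, and a uniform peptide–erbium sphere would call it bound, possibly inflating my answer tenfold.

At each time, I will fit the nonresonant, cross and resonant curves together with spheres containing peptide·Erₓ, separate ErCl₃ and water. Erbium density becomes xn₁ + n₂, where n₁ and n₂ count complexes and salt units per volume. Only x goes on my plot. Since scattering cannot fix that split uniquely, I will bound densities and volume fractions sensibly and check against washed pellets.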